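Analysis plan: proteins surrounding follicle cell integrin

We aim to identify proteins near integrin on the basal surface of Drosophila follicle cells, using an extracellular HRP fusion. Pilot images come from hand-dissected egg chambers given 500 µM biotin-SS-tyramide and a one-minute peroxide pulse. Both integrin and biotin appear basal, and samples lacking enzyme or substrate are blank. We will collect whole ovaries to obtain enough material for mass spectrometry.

The bait lies against the basement membrane, so the pilot would look correct even if labelling were far from local. At 500 µM, this matrix can dominate the signal wherever HRP sits on the cell surface. The blanks cannot settle the matter, because long-range labelling requires the same reagents.

We will therefore add an apical HRP line and calibrate in whole ovaries, since doses do not transfer between preparations.

1. We will test 500, 80, 50, 40, 20 and 10 µM, each with 30 minutes of loading and one minute in 1 mM peroxide.
2. We will stain bait and biotin and record their peak separation across the tissue depth.
3. For apical-bait cells, we will compute R = (bait-domain intensity − background) / (matrix intensity − background).
4. We will select a dose giving aligned peaks, high R and repeatable signal, then titrate the integrin line around it before harvesting.

Whole ovaries may need roughly 40–80 µM, several times more than dissected chambers. That guidance is thinly supported and unverified by mass spectrometry, so our own images will determine the dose.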